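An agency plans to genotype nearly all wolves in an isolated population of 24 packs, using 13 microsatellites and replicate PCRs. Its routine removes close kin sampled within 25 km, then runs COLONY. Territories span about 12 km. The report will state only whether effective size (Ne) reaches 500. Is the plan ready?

Genotyping error might be the first concern, but replication addresses it. More striking is a filter that extends well beyond the family groups it is meant to thin, since such a setting can shift the estimate itself. In densely sampled wolves, removing kin out to 25 km instead of 10 km can lower Ne by 35-45%, an unexplained reversal of what simple theory predicts.

To change a yes-or-no answer, however, that shift must carry the estimate across the threshold. Wolf Ne is roughly the number of packs, here about 24. Wide thinning might return something near 14, and territory-scale thinning something in the twenties. Both fall short of 500 by well over tenfold. Run the plan as written, and report whether the threshold is met.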